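Things described as switched off are often only turned down. Consider a mutation that weakens a splice site, where a gene's message is cut and rejoined. Cells expected to lack the protein can still contain it, possibly because some splicing succeeds. A small alteration has left the essential material in place.

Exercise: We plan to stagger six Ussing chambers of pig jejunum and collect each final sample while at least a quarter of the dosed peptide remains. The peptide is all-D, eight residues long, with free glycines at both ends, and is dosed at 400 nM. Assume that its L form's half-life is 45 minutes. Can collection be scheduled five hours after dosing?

Solution: So long a wait assumes that an alteration has halted a process, although even a slowed process accumulates. D-substitution matches the splice mutation, and the still-cleavable ends match the surviving coding sequence. All six samples could miss the target.

Glycine lacks a D form and can be trimmed off despite D neighbours, so budget for only about twice the L half-life, or 90 minutes. Five hours leaves 2^(−300/90), roughly 10%. A quarter remains at three hours, or at 90 minutes if the estimate is halved for safety. Laboratories report mixed outcomes, so book the earlier time until a pilot establishes the rate. In that pilot, follow fragments lacking either or both glycines, because the principal product may change.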